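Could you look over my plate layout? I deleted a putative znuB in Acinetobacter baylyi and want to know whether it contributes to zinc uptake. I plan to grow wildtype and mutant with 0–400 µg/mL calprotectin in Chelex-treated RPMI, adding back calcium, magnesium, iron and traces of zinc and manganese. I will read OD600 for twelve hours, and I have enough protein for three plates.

Change the medium for your main titration: add manganese to 25 µM final and leave out zinc. Calprotectin withholds both metals, so with only traces, wildtype also stalls for lack of manganese and your mutant's defect can vanish. Your highest dose binds roughly 17 µM manganese, so 25 µM leaves zinc as the only shortage.

Look for the mutant to lag, then recover in matching wells that also receive 25 µM zinc. Labs have had mixed results with this, so spend your first plate checking manganese tolerance and the useful dose range.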